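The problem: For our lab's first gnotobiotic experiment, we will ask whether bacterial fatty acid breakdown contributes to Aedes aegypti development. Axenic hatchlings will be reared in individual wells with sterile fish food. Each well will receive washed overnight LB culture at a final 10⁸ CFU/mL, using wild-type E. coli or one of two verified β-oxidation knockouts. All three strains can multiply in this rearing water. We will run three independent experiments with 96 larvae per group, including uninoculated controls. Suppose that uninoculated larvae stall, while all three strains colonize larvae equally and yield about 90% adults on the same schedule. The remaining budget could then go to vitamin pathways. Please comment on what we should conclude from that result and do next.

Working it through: The stalled controls would show that your larvae need bacteria, and equal colonization would rule out differences in gut numbers. Failed knockouts are unlikely because both are verified, and 288 larvae per group should expose any substantial defect. What remains is whether the bacteria ever needed the pathway during your assay.

They begin in LB, growing mainly on amino acids, where β-oxidation is largely dispensable. Wild type and mutants should therefore finish the night with similar biomass and vitamin stores. Washing removes the broth but keeps everything inside the cells. They then enter the wells at 10⁸ CFU/mL, probably within a few doublings of what the food supports, and the hatchlings immediately start eating them. Much of what the larvae receive may thus have been made from LB before the experiment began.

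Knowing that all three strains can multiply in this water does not tell us how much they do at that density. If the ceiling were 10⁹, your inoculum would double about three times, whereas one of 10⁴ would double about seventeen times, building essentially all its biomass from fish food. That is where access to the food's lipids is likeliest to affect bacterial growth or what the larvae are supplied with. Equal colonization cannot settle this, since a large dose could equalize gut counts by itself.

Fish food also contains plenty of protein, so the pathway may truly be unnecessary. Masking is a credible risk, and I would not claim it is more likely than not. You could confidently conclude only that these genes are dispensable when larvae receive a large dose of LB-grown cells on this diet.

Before moving the budget, repeat the comparison at about 10⁴ CFU/mL alongside the original dose, scoring time to pupation and adult emergence. Plate the water over the first few days, so you can confirm the expansion and see whether any delay tracks poorer bacterial growth. If both knockouts fall behind at the low dose, pursue β-oxidation. If they still match wild type after growing up in the wells, spend the rest on vitamins.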